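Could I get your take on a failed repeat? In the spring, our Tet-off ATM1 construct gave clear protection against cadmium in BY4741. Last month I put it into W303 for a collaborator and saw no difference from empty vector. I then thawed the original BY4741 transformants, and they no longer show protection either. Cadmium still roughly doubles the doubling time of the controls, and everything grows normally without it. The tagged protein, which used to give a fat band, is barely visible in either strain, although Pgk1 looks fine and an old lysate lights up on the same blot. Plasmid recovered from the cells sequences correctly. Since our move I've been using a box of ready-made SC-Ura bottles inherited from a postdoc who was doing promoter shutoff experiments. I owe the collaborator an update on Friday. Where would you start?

I'd start with the inherited medium, which may contain doxycycline from those shutoff experiments. That would silence a Tet-off construct in both strains while leaving growth, cadmium sensitivity and the plasmid sequence unchanged. Ask the postdoc what went into the bottles, and run this test meanwhile.

1. Make fresh SC-Ura from powder, and start the original BY4741 transformants, the W303 transformants and their vector controls from frozen stocks where available.
2. Grow each in fresh medium, inherited medium and fresh medium with 2 µg/ml doxycycline. Grow overnight, then dilute and regrow to mid-log to reduce any carryover.
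3. Blot for the tag alongside your old lysate. A strong band only in fresh medium without doxycycline implicates the bottles.
4. Start cadmium growth curves from the same cultures, so you have both results in about three days.

If expression stays low in fresh medium, retransform from the original prep and check that your sequencing covered the tTA activator and tetO repeats. Whole-plasmid sequencing will catch changes that an insert read misses.

If expression returns in both strains but protection returns only in BY4741, its defective Hap1, a regulator of respiratory genes, may be what makes the benefit visible. That's only a guess for ATM1 and cadmium, so check whether adding functional HAP1 to BY4741 removes the protection.

On Friday, tell your collaborator that the construct was barely expressed, so W303 hasn't had a fair test, and that you are checking the medium for doxycycline.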